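Can a drug work without showing up in its target organ? One that slowly releases carbon monoxide can slow metastasis in mice with no measurable rise in lung gas. The assay includes a large, variable natural pool, which probably masks the addition. What you care about can be nearly invisible in a grand total.

Now take a scheduling problem.

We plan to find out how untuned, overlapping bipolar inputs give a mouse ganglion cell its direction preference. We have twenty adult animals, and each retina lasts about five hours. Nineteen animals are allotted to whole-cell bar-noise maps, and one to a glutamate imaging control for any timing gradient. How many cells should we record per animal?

Before counting cells, ask what each contributes. Its current corresponds to the whole lung, and one input to the dose. Every bar excites many inputs, burying their separate shapes. You could spend nineteen animals and wrongly report that the inputs don't differ.

The drug researcher can switch to measuring biological benefit. We already know our cell's response, and need to take it apart. Models show that inputs with the same kinetics can yield almost as much selectivity through size, orientation or surround, with nothing distinctive in the whole-cell map.

So give most of the animals to imaging. Map small release sites in both space and time, at several bar orientations, covering the preferred axis. Pilot how long split-half estimates take to agree, and let that set the cells per retina. Then regress each property on position, grouping by cell and animal.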